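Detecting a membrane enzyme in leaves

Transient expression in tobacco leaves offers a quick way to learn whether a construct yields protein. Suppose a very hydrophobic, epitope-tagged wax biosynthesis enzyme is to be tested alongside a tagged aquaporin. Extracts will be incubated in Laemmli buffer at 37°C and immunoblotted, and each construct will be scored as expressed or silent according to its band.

Scoring an empty enzyme lane as silent could discard a working construct, even with a strong aquaporin band beside it. In Plasmodium lysates, a very hydrophobic protein can be invisible after 37°C treatment but detectable after room-temperature incubation, while other multipass proteins blot normally. This knowledge derives from bench work on one protein and not from a controlled comparison. Leaf extracts are untested, so regard sample temperature as an open suspect.

When the enzyme is missing, prepare one fresh extract with protease inhibitors and digest it with DNase I to reduce viscosity. Add an equal volume of 2X Laemmli buffer and divide the mixture. Hold half at 37°C and half at room temperature, initially for 45 minutes. Blot equal amounts on one gel beside untagged leaf extract, looking for weak bands at and below the predicted mass.

Either temperature is acceptable when both give the band. Two empty lanes call for checks of transfer, the construct and expression by immunofluorescence. Where room temperature repeatedly wins, adopt it for the enzyme and keep the aquaporin at 37°C.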